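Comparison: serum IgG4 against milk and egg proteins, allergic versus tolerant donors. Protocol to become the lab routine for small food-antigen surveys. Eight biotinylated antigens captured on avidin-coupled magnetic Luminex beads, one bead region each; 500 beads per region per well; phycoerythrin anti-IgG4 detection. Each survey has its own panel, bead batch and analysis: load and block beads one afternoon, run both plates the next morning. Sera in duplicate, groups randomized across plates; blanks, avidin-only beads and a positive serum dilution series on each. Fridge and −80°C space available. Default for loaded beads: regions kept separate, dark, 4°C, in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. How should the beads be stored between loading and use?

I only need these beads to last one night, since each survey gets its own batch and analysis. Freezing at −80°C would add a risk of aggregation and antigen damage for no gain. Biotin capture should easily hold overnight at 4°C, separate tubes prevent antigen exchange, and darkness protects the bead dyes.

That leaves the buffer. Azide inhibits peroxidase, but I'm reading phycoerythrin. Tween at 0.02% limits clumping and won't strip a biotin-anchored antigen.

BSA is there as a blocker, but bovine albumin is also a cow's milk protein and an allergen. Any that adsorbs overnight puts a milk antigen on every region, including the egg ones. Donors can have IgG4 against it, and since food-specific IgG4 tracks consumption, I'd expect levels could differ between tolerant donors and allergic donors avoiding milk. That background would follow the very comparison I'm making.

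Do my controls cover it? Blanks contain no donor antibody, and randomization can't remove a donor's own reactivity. The avidin-only beads do cover it, though. They go through the same block and storage buffer and meet the same sera, so a donor with IgG4 against adsorbed BSA will show it on that region too. I can then read each antigen against that donor's own background. The same control handles avidin, which comes from egg white and would be present whatever buffer I chose. If reactivity to the coating differs between allergic and tolerant donors, I'll see it directly instead of attributing it to a panel antigen.

That gives me no reason to reformulate. BSA helps keep the beads dispersed and off the tube walls, and the plan already measures the background it might bring.

Any slight change in the antigens overnight is also shared across the comparison. Both plates draw on one batch on one morning, with the groups randomized between them, so time in storage cannot follow allergic status.

I'll use the default as written, keeping the regions separate and dark at 4°C in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide, and run both plates the next morning.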